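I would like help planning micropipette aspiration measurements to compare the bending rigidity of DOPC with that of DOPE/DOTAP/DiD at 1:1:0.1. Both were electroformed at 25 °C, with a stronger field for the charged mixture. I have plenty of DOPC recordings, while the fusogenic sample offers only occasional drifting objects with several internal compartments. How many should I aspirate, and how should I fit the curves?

Remake the fusogenic sample before choosing sample sizes or fits, because multivesicular objects cannot give you a single bilayer's rigidity. Around 5 mol% DiD favors nonlamellar connections at 25 °C, which likely prevent swelling even though the lipids are fluid. Electroform on plasma-cleaned slides with your stronger field for three hours at 3 ± 1 °C, where the labeled mixture is lamellar. Treat that temperature as a practical starting value. Transfer into osmotically matched glucose, allow 30 minutes at 20 °C, and aspirate only unilamellar vesicles that have sunk.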